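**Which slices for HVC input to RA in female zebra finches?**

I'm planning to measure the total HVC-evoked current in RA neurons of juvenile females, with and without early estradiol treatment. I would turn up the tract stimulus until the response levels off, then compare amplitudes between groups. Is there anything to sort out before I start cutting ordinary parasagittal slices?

Yes, test the slicing angle. In males, straight parasagittal slices may give lower maximal currents than slices tilted 26°, so total input could be underestimated. Don't assume that angle suits females. In a few same-age birds, cut one hemisphere straight and the other glued dorsal side down on a 26° ramp, alternating side and order. Record several cells per slice with the same electrode search. If tilting doesn't help, check its direction. Then use, for both treatment groups, whichever cut consistently gives bigger maximal currents with similar single-fiber currents.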